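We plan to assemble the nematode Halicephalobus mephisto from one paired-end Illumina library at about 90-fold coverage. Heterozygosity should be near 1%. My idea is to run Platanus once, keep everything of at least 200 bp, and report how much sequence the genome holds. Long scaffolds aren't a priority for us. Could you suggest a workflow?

Budget for several assemblies, because fragmentation can change the total you want to report. When a Platanus assembly of this worm shatters, it comes out about half again too long, mostly in pieces under 1 kb, while lacking up to a tenth of the real sequence.

1. Run GenomeScope on k-mer counts from the raw reads to estimate heterozygosity.
2. Assemble with several k-mer steps. In Platanus 1.2.4, with starting k = 21 and u = 1, try 5, 10 and 20. Avoid step 1, which can shatter this genome.
3. Sum each assembly's length twice, with minimum lengths of 200 bp and 1 kb.
4. Map the reads back with BWA-MEM, call SNPs with BCFtools, and divide the SNP count by the assembly length.

Reject any run that shrinks sharply at 1 kb and has far fewer SNPs per base than GenomeScope predicts. Its filtered total is no good either, since that cutoff leaves too little sequence and removes real genes. Reassemble with another setting or assembler, and report the length of a run that passes both comparisons.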